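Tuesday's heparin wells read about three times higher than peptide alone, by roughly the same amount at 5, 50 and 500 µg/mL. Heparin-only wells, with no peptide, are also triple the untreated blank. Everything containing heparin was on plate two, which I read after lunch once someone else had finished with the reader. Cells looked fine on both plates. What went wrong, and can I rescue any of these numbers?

Most likely the reader settings changed over lunch, probably the gain. Wells with and without peptide both tripled, and a hundredfold range of heparin made no difference, which points to the whole plate being scaled up. Heparin itself shouldn't fluoresce appreciably, and a fluorescent contaminant would increase with dose.

Compare the two raw files for gain, wavelengths, read height and top versus bottom optics. Check for automatic gain too, since that rescales each plate without anyone touching it. If the settings match, check that the plate type and final buffer did too. If you still have both plates, reread them back to back at one fixed gain. That is a good rescue for lysates or fixed cells kept cold and dark, but only a diagnostic for cells that were read live.

Otherwise, scale using anything identical on both plates, such as buffer-only wells, or divide each peptide reading by its own plate's no-peptide signal. The latter assumes heparin adds no background, and both require unsaturated readings. Your numbers would then show roughly no heparin effect, but treat that as provisional because treatment and plate are confounded.

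For the repeat, put untreated, heparin-only and peptide-only wells on every plate and load a saved protocol with fixed gain. If even 500 µg/mL still does nothing, check cell-free wells for peptide sticking to the plastic.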